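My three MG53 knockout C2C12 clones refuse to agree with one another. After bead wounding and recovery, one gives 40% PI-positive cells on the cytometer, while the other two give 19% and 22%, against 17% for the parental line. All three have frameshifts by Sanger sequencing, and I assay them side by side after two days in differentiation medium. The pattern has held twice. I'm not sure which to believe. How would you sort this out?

I'd provisionally believe the two that agree and suspect a clonal quirk in the third. However, MG53 rises with differentiation, so at day two your parental cells may have too little for a knockout to matter.

1. Check differentiation first. C2C12 clones vary widely, and larger, fused cells wound and harvest differently. Compare myosin heavy chain staining, and include unwounded samples to catch harvesting damage.

2. Blot all four lines for MG53 at days two and five, ideally with an antibody recognizing a region downstream of the cut. Frameshifts can leave functional protein through exon skipping or reinitiation, and Sanger can miss an allele. Residual protein in both mild clones would make the 40% clone the credible one.

3. Re-express MG53 in the outlier at near-normal levels, alongside empty vector and the same pair in parental cells. This is the deciding test, since a selective drop toward 17% supports a real phenotype, while no change suggests a clonal or off-target effect.

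In the next run, include fluorescent dextran during wounding to confirm comparable injury, plus an EGTA control to show what failed repair looks like. A gate between the PI peaks can also count dim, partly resealed cells as repaired. That varies between systems, so check by overlaying the mild clones' histograms on the parental one. If their dim peaks sit further right, regate just above each line's unwounded peak and try a one to two minute recovery at several bead loads.

If it stays ambiguous, use freshly edited pools made with two independent guides. If you need day five myotubes, switch to imaging, because they pass poorly through a cytometer.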